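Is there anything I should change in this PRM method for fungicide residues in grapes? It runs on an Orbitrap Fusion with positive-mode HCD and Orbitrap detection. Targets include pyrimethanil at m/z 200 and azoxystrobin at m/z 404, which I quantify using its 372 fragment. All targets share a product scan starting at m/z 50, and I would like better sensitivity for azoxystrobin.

Raise the shared first mass to about 85. Fusion HCD scans detect fragments poorly beyond roughly five times their starting mass, so 50, though fine on a Q Exactive, serves you only to around 250. Starting at 85 reaches about 425 and covers your quantifier. Keep a separate scan from 50 for light targets whose small fragments matter.

Evidence is slim and labs disagree, so inject azoxystrobin at both settings with identical collision energy and ion filling. Keep the change if the absolute intensity at 372 improves.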